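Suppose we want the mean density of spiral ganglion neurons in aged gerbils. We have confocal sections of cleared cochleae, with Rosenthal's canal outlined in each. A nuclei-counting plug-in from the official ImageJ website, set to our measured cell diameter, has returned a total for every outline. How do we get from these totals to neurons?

Detections equal neurons found plus other intensity peaks accepted. If the plug-in is ITCN, that website's version reportedly has its threshold fixed at 0.0, which probably makes the second term large even with the correct diameter. Therefore, recount with the UC Santa Barbara version at 0.1.

If the excess is roughly proportional, neurons ≈ f × detections, where f is a blind manual total divided by the automated total for identical areas from every turn. For guinea pig whole-cochlea means at 0.0, limited evidence suggests f ≈ 0.63. Gerbils need their own measured f.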